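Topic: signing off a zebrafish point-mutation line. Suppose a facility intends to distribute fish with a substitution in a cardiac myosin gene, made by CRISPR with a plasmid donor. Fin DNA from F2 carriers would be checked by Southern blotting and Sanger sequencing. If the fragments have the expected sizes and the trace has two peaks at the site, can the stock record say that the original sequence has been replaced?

Those results identify carriers, but the record needs one more test. In mice targeted through ES cells, a large tandem duplication can leave a normal copy next to the mutant one while every diagnostic fragment looks right. The fragments cover too little DNA, and the other chromosome accounts for the normal peak. Nobody has established how often CRISPR does this, but the check costs little, so run it on these fish.

1. Sample the generation you will distribute, since an early result could miss a later rearrangement.

2. If you have a known homozygote, or a carrier whose other allele is a null that cannot amplify, sequence across the site with primers that amplify both versions. Mutant sequence alone proves replacement and ends the testing. Persistent normal sequence points to a retained copy. Do not select homozygotes by loss of the normal band, because affected fish would never lose it.

3. If you have only heterozygotes, measure the exon by quantitative or digital PCR. The assay must detect both versions and avoid related myosin genes. Include wild-type siblings and a reference on another autosome.

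4. Calculate copy number as 2 × (target/reference in carriers) ÷ (target/reference in siblings). Clean carriers have two copies, a 1:1 allele ratio and a half-strength normal Southern band at equal loading. A retained copy gives three, a 2:1 excess of normal and a full-strength band.

5. Repeat any abnormal result on fresh DNA.

6. If you must keep an abnormal line, characterize it. One route is to sequence a homozygote's genome, place the mutant copy by pulsed-field Southern blotting using a rare site in the engineered copy, and identify the products by cDNA sequencing and targeted mass spectrometry. Look for other duplicated genes, including those within introns.

Release the stock as a replacement if either test is clean. If the abnormality repeats, hold it back and test another founder's descendants.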